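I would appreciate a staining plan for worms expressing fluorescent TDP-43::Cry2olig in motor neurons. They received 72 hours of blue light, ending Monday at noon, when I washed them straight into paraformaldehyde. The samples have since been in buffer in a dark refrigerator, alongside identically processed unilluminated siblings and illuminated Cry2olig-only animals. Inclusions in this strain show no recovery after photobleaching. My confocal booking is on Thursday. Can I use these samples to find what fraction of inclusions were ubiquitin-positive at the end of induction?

Yes, keep your Thursday booking. A delay matters when animals spend it alive. In living worm neurons, these inclusions can show no photobleaching recovery after six hours of darkness and still dissolve at about twelve, with the signal eventually becoming mainly nuclear. Reports differ among labs, so anyone planning a delayed live assay should first count inclusions over time in their own strain.

Your worms went into fixative as the light ended. Crosslinking preserved Monday's inclusions, so you need no lifetime measurement and can stain as usual.

1. Permeabilize the worms with your established cuticle treatment, handling all three groups together. Check a few to confirm that the fluorescent tag survives the treatment.
2. Block for about an hour, then incubate overnight at 4 °C with a validated ubiquitin antibody. Set aside an aliquot that receives no primary antibody.
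3. Wash thoroughly, add a secondary antibody whose dye is spectrally well separated from your tag, wash again, and mount in antifade medium. Code the slides so that scoring is blind.
4. Collect confocal stacks of the same neurons in every animal. Acquire the channels sequentially, keep settings constant, and avoid saturation.
5. Outline inclusions using only the fusion's channel, along a consistent stretch such as the first 20 micrometers of neurite. Set one rule for ubiquitin positivity using the no-primary sample and the nearby diffuse staining.
6. For each worm with inclusions, divide the positive inclusions by the total. Summarize across animals and independent inductions, because spots in one worm are not independent replicates.
7. Use the unilluminated siblings to assess inclusions formed without light, and the Cry2olig-only animals to see whether clusters lacking TDP-43 also stain.

Report the result as the ubiquitin-positive fraction after 72 hours of illumination, just as you intended.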